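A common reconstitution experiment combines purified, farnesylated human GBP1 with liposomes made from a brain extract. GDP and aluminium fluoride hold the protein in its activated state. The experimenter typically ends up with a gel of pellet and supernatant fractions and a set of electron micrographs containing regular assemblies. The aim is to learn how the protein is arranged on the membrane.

Begin with the farnesyl group. Once exposed by activation, it can escape water by entering a bilayer or by clustering inside a soluble GBP1 polymer. These routes compete, and each step follows from that competition.

1. Lipid composition decides the winner, so choose it first. Folch fraction I is anionic, yet yields mostly free polymers, even with 10% PS or 10% PI(4,5)P2 added. Use brain polar lipid extract, or Folch with 25% cholesterol alongside a polar extract control. Why cholesterol helps is unproven.

2. The product must last long enough to image, whereas GTP gives transient assembly. Incubate 10 µM protein and 0.5 mg/ml of 100 nm liposomes in magnesium-containing buffer with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature.

3. Both products sediment, so a pellet cannot identify either. Only binding brings protein within nanometres of lipid, which FRET detects. Place Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the liposomes, then excite at 495 nm and subtract directly excited acceptor emission.

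4. Energy transfer lowers emission at 520 nm and raises it at 590 nm. Binding therefore increases I590/(I590 + I520) upon activation, while pelleting without an increase points to polymers.

5. Membrane area is finite, so titrate protein to a plateau for every mixture. Expect around 10 µM for polar extract.

6. Both products look ordered, so their location matters. Dilute tenfold, stain, and inspect vesicle edges, the gaps between them and a liposome-free reaction. Polymers are discs about 59 nm across or stacks with layers about 8 nm apart. Coats follow the vesicle as a fringe about 28 nm thick. Stain may shift these cryo-EM dimensions.

Conclude that there is a coat when images and FRET agree. The lipid preference has thin support and varies between labs, so check your own extract, and do not extend it to other GBPs or bacterial surfaces.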